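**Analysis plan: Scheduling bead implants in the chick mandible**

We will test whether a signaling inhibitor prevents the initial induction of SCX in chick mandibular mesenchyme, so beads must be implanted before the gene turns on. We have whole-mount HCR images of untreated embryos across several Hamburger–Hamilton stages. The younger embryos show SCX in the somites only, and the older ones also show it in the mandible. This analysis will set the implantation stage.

Choosing the last stage with a blank mandible could place the beads after induction, so that we would actually be testing maintenance. Weak facial transcripts can go undetected in fixed, intact embryos. Somite staining does not exclude this, and neither would a stronger probe mix.

The schedule will therefore rest on HCR of fresh-frozen sections.

**Preparation.** We will freeze staged, unfixed heads in OCT, section the entire mandible serially at 12–20 µm, and give the slides about 15 minutes in cold 4% paraformaldehyde. After graded ethanol, a PBS rinse and prehybridization, we will apply 4–16 nM probe, amplify, and image under uniform confocal settings.

**Scoring.** A positive stage must exceed no-probe background in adjoining sections from several embryos. We will retest the apparently blank stages and continue earlier until sections are negative.

**Decision.** Implants will precede the first section-positive stage.

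**Uncertainty.** This precaution rests on narrow evidence from mouse, so the delay in chick is unknown. We will check it against our whole mounts at matching stages.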